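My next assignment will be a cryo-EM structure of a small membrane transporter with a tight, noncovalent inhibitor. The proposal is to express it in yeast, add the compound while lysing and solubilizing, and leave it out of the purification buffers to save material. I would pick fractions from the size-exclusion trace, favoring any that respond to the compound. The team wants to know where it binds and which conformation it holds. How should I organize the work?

A rushed job could present an empty transporter as the inhibited state, and a host protein's mass as drug-induced oligomerization. Truncated human VMAT2 from Pichia invites both errors. Reserpine confined to the extraction steps moves some of it into a cytochrome c oxidase complex, where it is ligand-free and faces the lumen. Reserpine added to that material once purified binds without any proton gradient and gives the cytoplasm-open form. The reason for the vacancy hasn't been pinned down. The outcome isn't uniform across laboratories, either, and may not extend to my protein, so I'll borrow the procedure and verify it here.

1. I'll reserve compound for the purified sample before spending any elsewhere, since this matters most. My starting condition is the one that works for reserpine and tetrabenazine on VMAT2, 100 µM for 2 hours on ice, followed by at most one drug-free sizing run. If we add a weak ligand later, I'll begin with millimolar amounts for an hour on ice and skip the washout.

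2. I'll identify any new peak before naming it. That takes a gel and mass spectrometry searched against the host's proteins. Yellow color with several bands would make me suspect the oxidase.

3. I won't discard a host complex as dirt. Although probably an artificial pairing, the oxidase takes VMAT2 from low resolution to around 3 Å. Should early compound give me a similar particle, I'll keep that addition too.

4. I'll assay each peak by LC-MS, before and after the last dose, with unbound compound removed. Occupancy is (moles of drug in the sample − moles in a matched nonbinding-mutant control) ÷ moles of transporter. The control accounts for drug sitting in detergent. One empty peak won't tell me about its neighbor, since a partner might prefer unoccupied protein.

I'll order enough compound for both additions, and cut the final one only if those measurements show that the first already fills the site.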